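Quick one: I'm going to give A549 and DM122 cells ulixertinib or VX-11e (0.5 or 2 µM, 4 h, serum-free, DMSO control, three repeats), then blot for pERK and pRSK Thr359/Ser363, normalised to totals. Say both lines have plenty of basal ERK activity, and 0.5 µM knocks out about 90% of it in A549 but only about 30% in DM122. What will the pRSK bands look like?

Both drugs compete with ATP in ERK1/2, and ERK phosphorylates RSK at Thr359/Ser363, so those bands follow ERK's catalytic output. Could the drugs also bind RSK's own ATP site and confuse things? That would mainly affect RSK autophosphorylation at Ser380 and its downstream substrates. Your sites don't need RSK's own activity, and both compounds are quite selective for ERK, so it won't change the reading.

At 0.5 µM, expect a faint pRSK band in A549, roughly 10 to 20% of the DMSO control after normalising to total RSK. In DM122 it should stay strong, at roughly 70% of control, a drop you may need densitometry across the three repeats to see. Four hours is ample for the existing phosphate to turn over. At 2 µM, A549 should be at or near background, and DM122 will probably fall further, though your numbers don't say how far. Total RSK should barely change. Your pERK may hold steady or even rise as feedback on the pathway is relieved, so judge inhibition by pRSK.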